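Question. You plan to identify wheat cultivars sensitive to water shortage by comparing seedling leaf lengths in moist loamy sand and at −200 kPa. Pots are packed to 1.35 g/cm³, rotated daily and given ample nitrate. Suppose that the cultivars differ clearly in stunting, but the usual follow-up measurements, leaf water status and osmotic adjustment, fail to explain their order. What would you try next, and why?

Model answer. Nitrogen starvation is the familiar suspect in drier soil, but the ample nitrate makes it unlikely.

More telling is that the stress is imposed by altering a medium, which can change in several ways at once. An organism responds to all those changes, so measurements aimed at only the intended one may explain little, however carefully they are repeated.

In these pots the unintended change is soil strength. Roots that struggle to advance hold back the shoot, probably through signals. Further work on water relations could thus be spent on cultivars whose real weakness lies elsewhere.

Loamy sand at this loose packing can rise from around 0.3 to 1 MPa in penetration resistance on drying to −200 kPa. With water freely available, 0.75 MPa is enough to shorten wheat leaves and remove a quarter to a half of the tillers. The screen may largely have sorted cultivars by their response to impedance.

I would confirm the hardening with a small penetrometer, then impose it without drying. Stand sand columns in nutrient solution, with the water table 30 cm below the surface. Apply about 17 kg on a 14 cm disc, giving controls foam dummies, for roughly 0.75 versus 0.2 MPa. Calculate each cultivar's leaf length relative to its control. If impedance is responsible, those most stunted in dry pots should also suffer most under load.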